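An abundant signal can suffer heavy losses and still be detected, because detection needs only a remnant. For example, the bond joining ubiquitin to a protein's cysteine is often thought too fragile for mass spectrometry. Yet with plentiful purified material and no reducing agent, enough can survive boiling, gel separation and digestion to identify the attachment site.

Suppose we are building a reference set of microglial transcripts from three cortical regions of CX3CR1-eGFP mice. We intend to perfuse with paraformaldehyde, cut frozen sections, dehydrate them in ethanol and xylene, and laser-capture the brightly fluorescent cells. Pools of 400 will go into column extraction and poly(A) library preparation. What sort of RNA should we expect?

The plan shields a plentiful marker as though none could otherwise survive, when only enough to recognise is needed. Bright eGFP is like the abundant ubiquitin conjugate, and dehydration like the boiling. But this shield damages what we will measure. Expect reduced RNA yield and quality, easily blamed on the small samples.

Soluble eGFP needs no aldehyde to stay visible for capture. As with ubiquitin, survival has a condition, though a different one: plain frozen tissue is usually dim, whereas sucrose-treated tissue keeps identifiable cells, for reasons still unproven. Prepare it this way instead.

1. Perfuse with 20 ml of phosphate-buffered saline (PBS), then 20 ml of 20% sucrose in PBS.
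2. Immerse overnight in refrigerated 30% sucrose.
3. Freeze in isopentane at −40 °C and store at −80 °C for at least a day.
4. Cut at 8 µm, dehydrate and vacuum-dry for at least an hour.
5. Check visibility on a pilot slide and test its leftover tissue, aiming for an RNA integrity number above 8.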